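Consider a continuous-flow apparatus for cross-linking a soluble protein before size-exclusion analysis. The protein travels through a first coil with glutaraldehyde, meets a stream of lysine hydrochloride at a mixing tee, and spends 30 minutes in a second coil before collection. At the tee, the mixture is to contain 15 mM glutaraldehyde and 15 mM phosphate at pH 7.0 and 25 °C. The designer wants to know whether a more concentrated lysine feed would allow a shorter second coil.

The feed is a hydrochloride, so enriching it raises the salt concentration in the coil as well. That salt slows the appearance of the yellow-brown lysine product. In protein-free solution of this composition, raising the dose from 20 to 50 mM speeds coloring, but raising it to 200 mM makes it slower than at 20 mM. A dark collected fraction on the following day says little about events in the coil, because doses of 100–200 mM arrive at almost the same shade by then.

Adjust the feed to pH 7.0 and set it to give 50 mM after mixing. The required feed concentration is 50 mM multiplied by the total flow and divided by the lysine flow. A stream supplying one tenth of the total thus needs 500 mM.

Even at this setting the quench is unfinished after 30 minutes, with around one quarter of the glutaraldehyde remaining by the color measure. Whether slower color also means slower aldehyde capture is unsettled, but extra lysine cannot be assumed to save time. Retain the coil length, run at 50 mM, and report residence in both coils as cross-linking time.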